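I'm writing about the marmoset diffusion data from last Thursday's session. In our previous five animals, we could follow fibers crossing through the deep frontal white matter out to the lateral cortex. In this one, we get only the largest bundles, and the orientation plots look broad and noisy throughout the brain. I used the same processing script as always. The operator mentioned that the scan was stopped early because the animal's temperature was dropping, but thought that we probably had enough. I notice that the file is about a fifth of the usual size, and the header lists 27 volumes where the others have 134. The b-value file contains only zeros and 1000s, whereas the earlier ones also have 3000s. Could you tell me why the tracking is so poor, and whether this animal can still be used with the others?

The tracking is poor because the scan stopped before the b = 3000 shell was acquired. Your 27 volumes at b = 0 and 1000 give too little angular information to resolve those crossings reliably, and reprocessing cannot replace it.

First, check the scanner for an unexported series. Otherwise, exclude this animal from the crossing-fiber analysis and rescan if possible, with better warming and interleaved shells.

It may still serve for tensor measures and major bundles, provided the directions are well spread. Cut the other five down to the same volumes and reprocess all six identically, using a tensor or two-tissue fit (lmax 4 to 6), since three-tissue fitting needs more shells. Cooling lowers diffusivity, so check whether this animal is an outlier before pooling.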